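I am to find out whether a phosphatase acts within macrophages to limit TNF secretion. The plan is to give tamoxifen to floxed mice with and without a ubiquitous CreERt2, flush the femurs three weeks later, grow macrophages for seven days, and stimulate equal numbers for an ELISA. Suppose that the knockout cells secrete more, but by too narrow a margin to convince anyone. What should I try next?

Before ordering more mice, I should notice that everything I standardise begins after the two groups have spent weeks in different conditions. What a cell has just been through can change its answer to a fixed stimulus. Even a sugar-free wash makes yeast respond less to the same dose of azide, for reasons that nobody knows.

My equivalent of the wash is three weeks in an animal whose every tissue may be altered. If its cytokines prime the marrow, I could mistake their effect for the phosphatase's role in macrophages. A larger cohort would only make that mistake statistically convincing.

Osteoclast cultures give me a precedent. Marrow can form more osteoclasts after body-wide deletion when deleting the same genes in the dish does nothing detectable, so carry-over may be the whole phenotype. For TNF this is only a suspicion, and I can test it. I will take macrophages from uninjected mice of both genotypes, and split each batch between vehicle and 4-hydroxytamoxifen, starting at 300 nM for 72 hours. After confirming protein loss, I will stimulate them together, and claim an intrinsic role only if treatment raises TNF more in Cre-positive cells than in Cre-negative ones.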